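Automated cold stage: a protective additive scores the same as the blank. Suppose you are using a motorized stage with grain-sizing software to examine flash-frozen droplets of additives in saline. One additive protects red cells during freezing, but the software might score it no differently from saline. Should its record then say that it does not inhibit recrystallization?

Rerun it with cells first, because imaging cell-free droplets misses inhibition that needs cells. In splat assays, 136 kDa hyaluronate plus 8% sheep red cells gives roughly 40% smaller grains, though neither does much alone. On your instrument, compare additive plus cells against buffer plus cells at working dose and density, alongside the original pair. Accept a negative only if a known inhibitor works with and without cells. If both pairs are negative, investigate other mechanisms. If grains are smaller mainly with cells, record inhibition as a candidate and keep cells in subsequent runs.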